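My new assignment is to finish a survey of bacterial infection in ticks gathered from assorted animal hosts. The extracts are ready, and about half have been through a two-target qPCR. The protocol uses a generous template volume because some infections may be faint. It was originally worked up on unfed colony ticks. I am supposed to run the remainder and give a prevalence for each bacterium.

What bothers me is that colony ticks cannot vouch for these samples. Attachment to a host seems to bring inhibition with it, even without visible blood and after kit purification. It tends to wipe out a target in certain extracts and leave the others untouched, so spot-checking a few Cq values would tell me little. Not every lab sees this, which means I have to measure it here.

I need 40–50 of the existing negatives, drawn from every host and degree of feeding. With both targets added to the master mix, I will compare 2, 5 and 10 µl per 25 µl against a well containing only the spike. The deciding figure is how many reactions fail outright for each target, and it must be zero. I expect to settle on 2 µl, or less if failures persist.

The remaining ticks will run in duplicate at that volume, and so will every earlier negative, before I calculate anything. If faint infections are a priority, I will add replicate wells to recover sensitivity.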